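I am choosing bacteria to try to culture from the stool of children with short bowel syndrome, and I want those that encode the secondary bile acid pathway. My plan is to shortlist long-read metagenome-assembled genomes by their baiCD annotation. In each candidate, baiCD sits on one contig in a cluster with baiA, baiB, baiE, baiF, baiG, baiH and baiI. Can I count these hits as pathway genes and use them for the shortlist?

Yes, you can. A baiCD hit is misleading when it comes from searching loose stool reads from these children and is taken as evidence of production. In that kind of search, baiCD and four other bai genes appear even in samples with almost no secondary bile acids.

Your hits lie in assembled clusters with baiE and the rest of the operon. That context is what justifies counting baiCD as a pathway gene. A stray match to a related enzyme would not account for the whole cluster, and you have no missing genes to explain. You are also choosing organisms for what they encode, so a carrier is a valid target even if it is scarce or inactive in the child.

Run your normal completeness and contamination checks, assign taxonomy, and record the contig and coordinates of each cluster. Rank the source stools by the abundance of the target organism to improve your chances of recovering it. Then keep the baiCD annotations and start anaerobic culture from the top of the shortlist.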